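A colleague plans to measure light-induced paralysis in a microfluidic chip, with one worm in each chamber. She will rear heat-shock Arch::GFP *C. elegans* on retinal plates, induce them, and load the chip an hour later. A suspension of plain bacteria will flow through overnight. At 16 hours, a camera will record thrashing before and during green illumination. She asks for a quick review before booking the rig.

The overnight food needs changing. On plates, worms that leave retinal within 3 hours of induction show no paralysis, probably because their free retinal is gone before the new Arch can bind it. About 90% respond when feeding continues, and GFP appears either way. Expect the same risk in a chip. Before trusting plain perfusion, compare it at 16 hours with continuous retinal and no retinal, using about 15 worms each from one induction. For this booking, she should recover the worms on retinal plates and load them just before recording.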